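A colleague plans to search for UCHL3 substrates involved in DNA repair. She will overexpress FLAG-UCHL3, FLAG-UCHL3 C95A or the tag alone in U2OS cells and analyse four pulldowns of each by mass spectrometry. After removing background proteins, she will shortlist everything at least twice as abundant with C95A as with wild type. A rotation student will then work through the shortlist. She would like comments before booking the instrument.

An inactive bait can recover less of a candidate substrate than the active enzyme does. In this very system, wild-type UCHL3 pulls down Ku80, which it deubiquitylates in vitro, while C95A yields none detectable by immunoblot. DNA-PKcs, from the same complex, is lost too. The proposed shortlist would therefore omit just the sort of repair protein she wants. Her samples are suitable, but I recommend these changes.

First, and most importantly, she should test wild type against the tag and C95A against the tag as separate comparisons. Twofold enrichment at a 5% false discovery rate is a reasonable opening threshold. Passing either should put a protein on the list. Whether C95A traps other substrates is unsettled, so its hits are worth keeping, but it should have no veto.

Second, she can pilot all three constructs on a small scale and blot for a partner of interest at matched bait recovery. If neither bait rises above the tag, she should try a different partner. Loss with the mutant calls for wild type against the tag, while equal or better recovery supports using both baits. This will reveal neither why a partner disappears nor what happens to the rest. Free-ubiquitin bands in the C95A lane are expected and should not determine the bait.

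Third, the student needs an activity assay, since even UCHL3 fragments without a complete active site bind Ku80. Treat cells expressing GFP-Ku80 with 500 μM phleomycin for 1 hour, capture the protein on beads, wash in high salt and divide the beads equally. Add 1.53 μg of GST-UCHL3 or GST alone in 41 μl, incubate at 30 °C for 20 minutes and blot for ubiquitin loss. Other candidates will need their own stimulus and conditions, and a positive result establishes activity only in vitro.

She should book the instrument, drop the mutant-over-wild-type requirement and give the student the combined list.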